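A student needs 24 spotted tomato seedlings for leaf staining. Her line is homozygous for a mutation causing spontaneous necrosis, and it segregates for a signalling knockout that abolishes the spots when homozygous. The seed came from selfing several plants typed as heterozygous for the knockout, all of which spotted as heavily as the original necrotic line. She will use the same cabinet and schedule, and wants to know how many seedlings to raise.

Each gamete carries the knockout with probability one half. Selfing therefore produces seedlings with zero, one and two copies in proportions 1/4, 1/2 and 1/4. If these classes develop spots with frequencies a, b and c, the spotted fraction is p = a/4 + b/2 + c/4.

Here a = 1 and c = 0, leaving b, which carries the most weight. When one copy of a normally recessive mutation is enough to block cell death, as with sid2 in Arabidopsis atips1, b is zero and p falls to 0.25. This student's heterozygous parents, however, all spotted fully in the same background and conditions. Thus b = 1, and the ordinary recessive expectation of p = 0.75 holds.

Seedlings inherit their alleles independently, so the spotted count among N has mean Np and standard deviation √(Np(1−p)). For roughly 97.5% confidence, the mean minus two standard deviations must reach 24. With N = 40, that is 30 − 5.5 = 24.5. She should raise 40 seedlings, sowing extra to cover germination losses.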